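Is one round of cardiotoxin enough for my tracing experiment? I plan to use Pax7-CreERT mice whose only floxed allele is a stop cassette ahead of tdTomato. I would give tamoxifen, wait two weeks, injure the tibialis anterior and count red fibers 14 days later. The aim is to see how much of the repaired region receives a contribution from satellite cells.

Go ahead with one injury. Check labeling efficiency in uninjured muscle by scoring the fraction of Pax7-positive cells that are red, and include mice given no tamoxifen to assess background labeling. Then count red, centrally nucleated fibers in the injured region as planned.

An earlier round of injury becomes worth considering when an experiment depends on an existing protein disappearing. CaMKII, for instance, can be found in quiescent satellite cells three months after tamoxifen is given to delete it. The first repair could then make the gene look less important than it is.

Your only floxed sequence is a stop cassette. Removing it starts the production of a new protein, so there is no old supply to lose. The recombined cells pass the active reporter to their descendants, which label fibers when they fuse. Another cycle of damage would add about eight weeks and mix the contributions of two repairs in your counts. Keep your schedule and collect the muscles on day 14.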